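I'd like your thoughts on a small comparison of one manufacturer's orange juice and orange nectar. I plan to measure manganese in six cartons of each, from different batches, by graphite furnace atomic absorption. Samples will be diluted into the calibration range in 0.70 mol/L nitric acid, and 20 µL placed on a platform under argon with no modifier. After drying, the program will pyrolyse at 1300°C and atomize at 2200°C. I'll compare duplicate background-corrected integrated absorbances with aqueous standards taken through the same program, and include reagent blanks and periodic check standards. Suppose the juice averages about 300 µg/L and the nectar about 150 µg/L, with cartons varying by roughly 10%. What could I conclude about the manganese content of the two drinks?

You could conclude that this manufacturer's juice contains about twice as much manganese as its nectar. With six batches each and 10% scatter, the standard errors are roughly 12 and 6 µg/L, so the difference is about 150 ± 30 µg/L at 95% confidence.

The thing I pause over is pyrolysis at 1300°C without a modifier, which is on the high side for manganese. Could some be lost before atomization? Possibly, but the standards go through the same program, so a shared fractional loss calibrates out. To create a twofold gap, the two drinks would have to retain manganese very differently. They are similar matrices, probably diluted some tens of times into the same nitric acid, and their sugars char well below that temperature, so I can't see that happening. Background correction and integrated absorbance also deal with modest differences in smoke and peak shape.

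The ratio makes sense, too. Nectar is often about half juice, with the rest mostly water and sugar, which add very little manganese.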